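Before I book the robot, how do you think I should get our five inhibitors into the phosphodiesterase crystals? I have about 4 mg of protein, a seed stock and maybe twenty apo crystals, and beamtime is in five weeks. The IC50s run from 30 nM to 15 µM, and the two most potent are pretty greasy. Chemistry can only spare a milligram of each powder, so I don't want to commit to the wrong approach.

Soak first, this week, and book the robot for seeded co-crystallization in week two as insurance, especially for the greasy pair. Compound won't limit you: 0.5 mg at 400 Da makes 25 µL of 50 mM DMSO stock, enough for both approaches. Keep the rest dry in case you need another solvent.

- Use three or four crystals to test tolerance of 5% DMSO and your cryoprotectant, in reservoir with slightly raised precipitant.
- Allow three crystals per inhibitor. Soak the weaker three at 2 to 2.5 mM, harvesting at about one hour, four hours and overnight.
- Soak the greasy pair at 0.2 to 0.5 mM for one to three days in 10 µL drops. Potent compounds need little in solution but take time to load.
- For co-crystals, give each greasy compound 1 mg of protein at 1 mg/mL, with threefold molar excess and under 2% DMSO. Incubate for two hours, concentrate, spin, and seed into a grid around your apo condition.

Use another 0.5 mg of protein to grow more apo crystals now, and reserve the rest. If a compound cracks crystals, shorten and dilute the soak, then move it to co-crystallization, screening broadly with seeds if the usual condition fails.

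If heavy compound precipitate prevents co-crystals, try a 10 mM stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, at 0.2 µL per 2 µL drop. The surfactant may keep it dissolved, but check that your protein still crystallizes with the vehicle alone.

Keep inhibitor in every cryoprotectant and aim to freeze by week four. An early home source dataset, if available, will show whether the site is accessible.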